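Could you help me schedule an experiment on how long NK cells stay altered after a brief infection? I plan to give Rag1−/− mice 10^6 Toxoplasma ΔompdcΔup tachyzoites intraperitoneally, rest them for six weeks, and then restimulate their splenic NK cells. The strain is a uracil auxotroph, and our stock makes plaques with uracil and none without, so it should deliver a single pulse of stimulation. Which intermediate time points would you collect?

What catches my eye is that your mice have no T or B cells, while your evidence for a single pulse comes from medium without uracil. That test detects revertants, but it misses growth on traces of nutrient. ΔompdcΔup starts dividing at around 1 µM uracil. At your dose, expect roughly tenfold expansion within two weeks and death by about three, without any reversion. You would probably have no mice at week six.

Before scheduling anything, compare your stock with cps1-1, which needs about thirty times more uracil and which Rag1−/− mice reportedly tolerate.

1. Filter freshly released tachyzoites of both strains and wash them twice.
2. Infect fibroblasts at a multiplicity of 0.1 for one hour without uracil, then rinse.
3. Give duplicate cultures either no uracil or twofold steps from 0.25 to 512 µM.
4. At 32 hours, count the parasites in 50 random vacuoles per culture. Do three independent runs.
5. Plot mean parasites per vacuole against concentration. Mark where each curve first exceeds its zero-uracil control and where it plateaus, extending the range if needed.

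There is no validated safe cutoff, but if your stock responds at low micromolar levels or far below cps1-1, assume it will multiply in the mice. Your question requires a stimulus that stops, so I would plan on cps1-1.

Host uracil is the likely but unproven cause of this growth, so pilot your chosen strain at the real dose in Rag1−/− and wild-type mice for at least four weeks, with humane endpoints. Count extracellular parasites and infected cells through day 12, since early samples miss the rise. Reculture recovered parasites with and without uracil to distinguish rescue from reversion. Measure serum IFN-γ, IL-12 and IL-10 too, because inflammation can kill at low burdens. Then choose your NK time points according to when the burden actually falls.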